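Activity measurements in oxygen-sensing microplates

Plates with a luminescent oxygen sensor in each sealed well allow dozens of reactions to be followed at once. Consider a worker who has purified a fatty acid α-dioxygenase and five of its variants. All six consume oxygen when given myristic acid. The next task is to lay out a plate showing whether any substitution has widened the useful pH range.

Most people would first dispense a universal buffer, adjusted to a different pH for each column, because a shared composition looks like a good control. However, phosphate and some sulfonate buffers, including PIPES, can strongly inhibit α-dioxygenases. A blend places the inhibitor in every well, and its effect may change with protonation. Rates can fall roughly tenfold, and a broad plateau can shrink to a spike. Expressing rates as percentages of the maximum need not restore the shape.

Give each column one buffer at 0.1 M instead. Use acetate for pH 6, Tris–HCl for pH 7, 8 and 9, and glycine–NaOH for pH 9 and 10, all adjusted at the reader's temperature. Supply 2 mM myristic acid with 1% (v/v) Triton X-100 and measure initial slopes.

Draw a separate line for each buffer. Any step between the two pH 9 columns reflects the buffer and should remain visible. Sensitivity is known for only a few enzymes, so inspect this overlap for every variant and confirm any narrow peak in a second buffer.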